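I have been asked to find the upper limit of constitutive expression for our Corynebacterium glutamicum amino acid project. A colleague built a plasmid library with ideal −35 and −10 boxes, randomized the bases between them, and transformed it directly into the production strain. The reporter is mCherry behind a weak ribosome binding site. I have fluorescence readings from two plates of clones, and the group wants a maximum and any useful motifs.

These readings describe only survivors. Promoters this close to optimal can lose most variants before colonies form, even with weak translation. That would lower my ceiling and could enrich motifs that dampen transcription.

I'll rebuild the library beside two controls, one with a suboptimal spacer length and one without boxes, replicating assemblies with matched DNA and cells. Then I'll divide library colony yield by each control's yield and sequence several dozen clones apiece. A deficit beyond replicate scatter, or motifs enriched over the controls, suggests selection. My maximum would then be only a lower bound.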